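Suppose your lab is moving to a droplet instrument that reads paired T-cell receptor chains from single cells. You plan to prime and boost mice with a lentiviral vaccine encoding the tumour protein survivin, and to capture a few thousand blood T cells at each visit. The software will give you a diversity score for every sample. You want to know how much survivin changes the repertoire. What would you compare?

A repertoire can narrow sharply with no encoded antigen at all. Give female C57BL/6 mice a non-integrating, VSV-G-pseudotyped lentivector intramuscularly, and bulk blood diversity falls about tenfold after the first dose, whether the vector is loaded or empty. Your instrument may give a different number, but before versus after still mixes survivin with its carrier.

So begin with a few mice each on vaccine, empty vector and buffer, sampled at baseline and around day twelve. Narrowing with vaccine alone supports an antigen effect. Narrowing with buffer sends you to your handling and library preparation. Narrowing with both vectors calls for the full comparison, which goes like this.

First, and above all, match the empty vector for production, dose, route and schedule. Bleed before dosing and about twelve days after each injection. In bulk work you equalise RNA input and depth; here, also downsample to equal cell numbers.

Second, turn clonotype frequencies p into D = exp(−Σ p ln p), and compare each animal's log10(D_after/D_before) across groups. Matching falls don't mean your vaccine failed. Nor should you bank on a deeper fall after boosting, since bulk diversity goes no lower.

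Third, add up the frequencies of clonotypes above 1%. In the bulk setting, that share is roughly four times greater with vaccine after priming. Judge your own gap against mouse-to-mouse variation.

Fourth, go through β-chain V and J segments singly, seeking biases that recur only in vaccinated animals. The J segments discriminate in bulk data. Don't rely on α-chain segments or overall usage clustering.

Fifth, if you know an epitope, sequence cells sorted with peptide–MHC multimers to connect biases to it. Only some will turn up again, and differences in tissue, subset or animals could explain the rest.

Could a spleen ELISPOT spare you the extra mice? No, because it can show little response to vector while blood diversity plunges. Sequence the control, and give survivin credit only for what lies beyond it.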